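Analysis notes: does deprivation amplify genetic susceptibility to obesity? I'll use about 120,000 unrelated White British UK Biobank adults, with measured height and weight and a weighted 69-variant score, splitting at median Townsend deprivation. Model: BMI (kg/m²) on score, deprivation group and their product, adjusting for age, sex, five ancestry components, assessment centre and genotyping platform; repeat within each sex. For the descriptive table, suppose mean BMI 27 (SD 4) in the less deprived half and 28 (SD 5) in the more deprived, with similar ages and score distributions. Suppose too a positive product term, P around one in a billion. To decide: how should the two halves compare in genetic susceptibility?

What strikes me is that BMI is 25% more spread out in the deprived half. If deprivation, or anything accompanying it, stretches the whole distribution, every influence on BMI will have a steeper slope in kg/m², even when genes are no more important relative to other causes.

I can roughly size that effect. A score like this explains about 1.5% of BMI variance, a correlation near 0.12. With that same correlation in both halves, the slopes would be 0.48 and 0.60 kg/m² per score SD. With 60,000 people in each, the difference of 0.12 has a standard error near 0.026, giving a z of about 4.6 from stretching alone. A P of one in a billion corresponds to a z of about 6.1, or a difference near 0.16. General stretching therefore supplies around three quarters of the result, and the remainder is within plausible sampling error.

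Could the score's interaction itself have caused the wider spread? The variances differ by 9 units, whereas those slopes account for less than 0.2 of that difference, so it cannot have. Robust standard errors would not help either, since they leave the slope difference unchanged. Repeating within each sex retains the same problem, and even taking logs would leave much of it, because the means differ by only 4%.

I would report a steeper association in kg/m² in the deprived half, but expect relative genetic susceptibility to be similar, with at most a small excess there. The product term alone does not establish specifically genetic amplification. To test that, I would inverse normalise BMI residuals within each half, compare slopes and variance explained, and benchmark the interaction against simulated groupings with the same BMI means and spreads. I expect the interaction to shrink substantially and its extreme significance to disappear.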